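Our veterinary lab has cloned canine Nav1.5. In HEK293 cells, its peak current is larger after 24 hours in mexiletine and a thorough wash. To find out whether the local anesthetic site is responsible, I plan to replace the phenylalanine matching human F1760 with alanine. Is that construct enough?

No. Align the sequences and first change the tyrosine matching human Y1767 to alanine. In the human channel, F1760 governs acute block, but mexiletine's slow enhancement persists without it and requires Y1767. Your construct alone could therefore wrongly exclude the site.

Give wild type and the tyrosine mutant drug or vehicle for 24 hours, wash, and compare their drug-to-vehicle current density ratios with an interaction test. A ratio falling to one supports involvement of the site, although folding or gating changes remain possible. The canine outcome needs its own test.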